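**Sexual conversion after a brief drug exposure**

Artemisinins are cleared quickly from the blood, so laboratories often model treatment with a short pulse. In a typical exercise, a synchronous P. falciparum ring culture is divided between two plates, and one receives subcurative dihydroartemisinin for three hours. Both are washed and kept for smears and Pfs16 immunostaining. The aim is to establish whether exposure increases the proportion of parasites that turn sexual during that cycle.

The answer must rest on evidence of development, because Pfs16 staining can become more frequent under these conditions while gametocyte numbers show no increase. Block multiplication with N-acetylglucosamine after washout on day 0. Record each plate's parasitaemia on day 1, and count clearly D-shaped or elongated gametocytes per red cell on day 4. Divide this gametocytaemia by the day-1 parasitaemia and multiply by 100. Regard a Pfs16 increase as unconfirmed unless these counts or an independent reporter agree. The mismatch is only sparsely documented, so compare readouts within your own cultures.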